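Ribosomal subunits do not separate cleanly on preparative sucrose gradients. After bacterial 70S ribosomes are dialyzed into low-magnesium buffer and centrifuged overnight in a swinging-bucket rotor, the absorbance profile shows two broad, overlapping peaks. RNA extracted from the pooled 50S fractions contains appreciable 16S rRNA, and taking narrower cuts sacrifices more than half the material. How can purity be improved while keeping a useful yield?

Load less, then pool the 50S peak generously and run it through a second gradient, which usually costs less material than one narrow cut. Overloading is the likeliest cause of the broad peaks. Start with 50 to 100 A260 units in at most 1 mL per 36 mL gradient of 10 to 30% sucrose, spun at about 21,000 rpm for 16 hours at 4°C in an SW 28 or equivalent.

The next suspect is incomplete dissociation, since surviving 70S particles carry 16S rRNA into the 50S region. Dialyze against three changes of buffer containing 1 mM magnesium and 100 mM ammonium chloride, and use that buffer in the gradients too. Avoid EDTA or much lower magnesium, which unfolds subunits and broadens the peaks.

To distinguish these, run one tube at a tenth of your usual load. Sharp peaks indicate overloading, whereas a persistent heavy shoulder suggests residual 70S and calls for longer dialysis. If both peaks remain near the top, spin longer. Gentle braking and slow fractionation help preserve the separation.

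Before the second gradient, pellet or buffer-exchange the pool so that its sucrose doesn't make it sink. Check fractions for 16S rRNA before final pooling, trim mainly on the side facing the 30S peak, and restore magnesium to 10 mM for storage.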